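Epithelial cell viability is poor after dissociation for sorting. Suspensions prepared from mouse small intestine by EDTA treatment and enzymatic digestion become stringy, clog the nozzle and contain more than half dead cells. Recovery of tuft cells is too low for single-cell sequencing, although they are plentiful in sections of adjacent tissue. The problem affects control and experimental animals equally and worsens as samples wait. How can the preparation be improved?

The likeliest cause is overprocessing. Detached intestinal epithelium dies quickly, especially when warm, and released DNA causes the strings and clogs. Shorten the preparation and add DNase once the EDTA is gone.

1. Handle one or two mice at a time, with the sorter ready. Flush with cold PBS, open the intestine and wipe off mucus gently.

2. Release the epithelium in calcium- and magnesium-free HBSS with 5 mM EDTA and 10 mM HEPES for 20 to 30 minutes on ice, then shake. Add 1 mM DTT for the first 10 minutes if mucus is heavy. Keep the villus fractions, since crypt protocols discard many tuft cells.

3. Wash twice, because EDTA inhibits DNase. Digest for 5 to 8 minutes at 37°C with about 0.3 U/mL dispase and 100 µg/mL DNase I in HBSS containing calcium and magnesium. Pipette gently and stop while a few clumps remain.

4. Wash in cold buffer with 2% FBS, spinning at 300 g for 5 minutes. Keep cells on ice with DNase, magnesium and 10 µM Y-27632 to limit detachment-induced death.

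5. Stain briefly, filter at 40 µm just before sorting, and use a 100 µm nozzle at low pressure. Gate on live, EpCAM-positive, CD45-low or negative, CD24-positive, Siglec-F-positive cells, with generous scatter gates.

6. Collect into BSA-coated tubes containing medium, wash out the DNase and load promptly, aiming for over 80% viability.

Pilot this on one mouse, checking viability after EDTA, after digestion and after 30 minutes on ice to locate the damaging step. If viability recovers but tuft cells remain scarce, stain the leftover tissue and filter residue for DCLK1. Tuft cells in the tissue call for more shaking, and those in clumps for slightly longer digestion.

If death persists, try cold-active Bacillus licheniformis protease, checking that your surface markers survive. Single-nucleus sequencing of frozen epithelium is the fallback, although you lose surface-marker enrichment.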